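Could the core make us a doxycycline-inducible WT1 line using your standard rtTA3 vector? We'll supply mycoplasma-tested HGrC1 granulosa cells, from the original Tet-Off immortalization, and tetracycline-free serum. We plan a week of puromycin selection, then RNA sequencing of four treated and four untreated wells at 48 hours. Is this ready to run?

The plan predicts expression from the vector alone, although the host has a past of its own. Established stocks can harbor things that their users assume are absent. A standard wheat deletion line, for instance, keeps some supposedly deleted DNA, possibly on another chromosome, and so misplaces genetic markers.

Your untreated wells would likewise contain what they're meant to lack, namely extra WT1, and sequencing could miss its real targets.

HGrC1 still makes tTA, the Tet-Off activator, which drives our promoter without doxycycline despite the rtTA3. Your serum leaves it fully active, and treatment will probably add little. Before ordering libraries, measure transgene RNA with and without drug at 0, 24 and 48 hours. Unless untreated expression is a small fraction of treated expression, let us build a cumate-inducible line instead.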